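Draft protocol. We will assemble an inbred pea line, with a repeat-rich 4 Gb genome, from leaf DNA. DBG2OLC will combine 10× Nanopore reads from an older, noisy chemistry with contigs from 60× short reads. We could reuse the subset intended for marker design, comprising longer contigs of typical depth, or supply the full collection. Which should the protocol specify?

Comments. The options differ in how selectively they admit evidence for a join. Evidence that fits many positions tends to confuse a reconstruction, so completeness can be a liability.

The full collection includes collapsed repeats, which would probably link unrelated reads and reduce the assembly's size and continuity. I favour the subset, although the benefit needs confirming in pea. It can win even with about 40% fewer bases, because long reads carry the omitted DNA.

1. Plot depth against length for all contigs, and locate the single-copy band.
2. Adjust the subset to lengths above about 300 bp and depths of half to 1.5 times the band's centre.
3. Assemble both sets with identical settings and `LD 0`.
4. Adopt the subset if N50 and total length improve, and BUSCO recovery and read mapping hold up.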